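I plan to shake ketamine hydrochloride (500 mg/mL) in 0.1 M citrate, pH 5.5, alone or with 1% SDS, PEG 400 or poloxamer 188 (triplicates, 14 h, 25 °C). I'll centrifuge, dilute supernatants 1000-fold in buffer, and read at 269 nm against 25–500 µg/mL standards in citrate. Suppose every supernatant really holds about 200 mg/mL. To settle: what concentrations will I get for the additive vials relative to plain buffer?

I'll follow the ketamine from the vial. Of the 500 mg/mL added, much stays solid and goes into the pellet. SDS could take some more out as a poorly soluble dodecyl sulfate salt, but anything lost there is already accounted for, since I'm supposing each supernatant holds 200 mg/mL. Only later steps can distort the comparison.

Next I dilute 1000-fold, giving 200 µg/mL, or about 0.73 mM. Could drug carried in SDS micelles precipitate as an ion pair once dilution breaks them up? The original 1% SDS is about 35 mM against 730 mM ketamine, so even complete one-to-one precipitation would remove only about 5%. With at most 35 µM dodecyl sulfate after dilution, I'd expect less. Nor will free base come out, because with a pKa near 7.5, ketamine is about 99% protonated at pH 5.5 and is now far below saturation. It needs no help from PEG or poloxamer to stay dissolved, and it is chemically stable under these conditions.

In the cuvette, could the additives contribute absorbance or shift the spectrum relative to my additive-free standards? Each is now at no more than 10 µg/mL, and none has an appreciable chromophore at 269 nm. Both surfactants are well below their usual micelle-forming concentrations, so the drug sees essentially the same citrate as the standards do. I estimate a ketamine absorbance of roughly 0.4 in a 1 cm cell. To add even 5% to that, impurities would have to give the undiluted vehicle an absorbance of about 20, which is implausible.

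So I expect every diluted sample to read about 200 µg/mL, comfortably within the standards. The SDS, PEG 400 and poloxamer vials will all back-calculate to about 200 mg/mL, the same as plain buffer within a few percent of pipetting error.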